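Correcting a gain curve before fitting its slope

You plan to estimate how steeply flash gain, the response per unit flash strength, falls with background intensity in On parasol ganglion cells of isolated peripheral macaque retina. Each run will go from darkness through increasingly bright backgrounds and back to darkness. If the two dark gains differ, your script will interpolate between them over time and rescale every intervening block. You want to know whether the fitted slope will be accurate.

Turn off the rescaling, and track stability by revisiting a background near 0.05 photoisomerizations per rod per second, where gain is reproducible. In this macaque preparation, On parasol gain is slightly below its maximum in darkness and climbs toward it after background light. Your script would treat that climb as drift and scale down the later, brighter blocks most, making the decline look too steep.

Calculate gain at each visit by subtracting the preflash baseline and dividing by flash strength. A slope on logarithmic axes needs no dark normalization.

If your fit also needs dark gain, test it in fresh tissue at two or three fixed flash strengths. Measure it twice, separated by a run's length in darkness. Then record the reference, the backgrounds, the reference again and darkness again. If only the last dark value moves beyond trial scatter, try taking all dark data first, although that remedy is unproven.

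If the reference moves, or dark gain changes before light, wait and retest. Drop cells with persistent shifts, and fit the rest without rescaling.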